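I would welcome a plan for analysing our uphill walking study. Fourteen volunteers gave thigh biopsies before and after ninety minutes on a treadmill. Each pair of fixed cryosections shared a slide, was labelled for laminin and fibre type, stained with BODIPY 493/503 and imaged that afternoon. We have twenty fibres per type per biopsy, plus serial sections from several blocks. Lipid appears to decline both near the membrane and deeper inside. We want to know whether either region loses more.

You can go ahead with the standard regional analysis. The trouble in this kind of work arises with Oil Red O, which exaggerates the peripheral share of lipid and can make a fibre-wide loss look confined to the edge. Your sections were stained with BODIPY, so that particular distortion is absent and there is nothing to restain.

1. Code the images so that the analyst cannot tell which biopsy came first. Outline the fibres using laminin, assign their types and exclude folded or damaged ones.
2. Divide each fibre into an outer 2 µm band and the remaining centre. Make a second set of masks with a 5 µm band. The narrower band probably comes closer to the subsarcolemmal pool.
3. Apply uniform thresholds and calculate content as 100 × stained area / region area. Record droplets per unit area and mean droplet size too. Your same-day imaging means that counts should not have suffered from slide storage.
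4. Average by volunteer, fibre type, region and time. Twenty fibres per type should be adequate, which you can verify by repeatedly drawing smaller subsets and seeing where the means settle.
5. Measure matching fibres on your serial sections and calculate the coefficient of variation as 100 × SD / mean. Check that the changes you interpret are larger than this.
6. For each fibre type, fit a repeated-measures model and test the region-by-time interaction. Give each region's absolute and percentage change with confidence intervals, and repeat for the other band width.

If both regions decline and the interaction is small and precisely estimated, report similar depletion in both. If its interval is wide, say that a regional preference remains unresolved. State your excitation wavelength and emission window, and describe the results as fluorescence estimates, since no dye has been shown to be entirely unbiased.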